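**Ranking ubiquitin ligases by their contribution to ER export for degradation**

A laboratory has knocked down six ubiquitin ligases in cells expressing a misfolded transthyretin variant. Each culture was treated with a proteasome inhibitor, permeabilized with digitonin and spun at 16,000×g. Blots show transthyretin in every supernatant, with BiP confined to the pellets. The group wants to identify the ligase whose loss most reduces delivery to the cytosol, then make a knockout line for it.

The usual approach ranks the supernatant bands, but these include cargo inside transport vesicles, which ER-resident BiP can miss. Each band is only an upper bound on the free protein extracted. A knockdown that diverts transthyretin into vesicles could conceal a real block.

Before ranking, clear every supernatant at 100,000×g for 30 minutes at 4°C. Confirm that the vesicle marker ERGIC-53 is gone and that trypsin digests the remaining transthyretin without detergent. Then rank by final supernatant / (final supernatant + both pellets), corrected for cell equivalents.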